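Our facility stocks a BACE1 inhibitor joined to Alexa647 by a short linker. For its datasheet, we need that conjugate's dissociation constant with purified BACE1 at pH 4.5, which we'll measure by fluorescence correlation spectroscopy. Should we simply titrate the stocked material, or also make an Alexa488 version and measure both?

**Best answer:** A large label on a small binder can change its activity, much as a detection tag can silence an otherwise functional short peptide. Indeed, one BACE1 inhibitor is over 100 times less potent with Alexa647 than with Alexa488, and its far-red conjugate fails on fixed cells. Anyone designing a stain should pick the dye for binding ahead of autofluorescence.

To mislead an affinity measurement, though, the conjugate has to be standing in for another molecule. You want the constant of the conjugate itself. Whatever Alexa647 does to binding belongs in that number, and no Alexa488 result could change it.

Titrate enzyme against the stocked probe, going well into the micromolar range because binding may be weak, and report the fitted constant with its buffer and temperature, or only a lower limit if enzyme of confirmed activity gives no slowly diffusing fraction.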